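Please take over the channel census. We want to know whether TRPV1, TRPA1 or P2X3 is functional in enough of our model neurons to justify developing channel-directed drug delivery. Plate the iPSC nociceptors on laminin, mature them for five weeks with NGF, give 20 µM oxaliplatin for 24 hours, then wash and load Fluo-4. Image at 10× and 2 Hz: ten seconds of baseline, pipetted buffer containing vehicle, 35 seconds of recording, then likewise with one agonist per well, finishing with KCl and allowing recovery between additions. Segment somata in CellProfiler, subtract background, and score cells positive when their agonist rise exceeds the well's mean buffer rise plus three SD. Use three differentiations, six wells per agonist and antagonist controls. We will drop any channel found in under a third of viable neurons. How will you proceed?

The costly outcome of this census would be discarding a channel that is actually functional, so the question is how a responsive neuron could be scored negative. Immaturity is possible, but five weeks with NGF is reasonable, and low expression would be a true property of this model. Oxaliplatin may injure cells, but the final KCl response identifies a viable denominator. Imaging at 2 Hz is also adequate, because somatic calcium signals outlast even brief P2X3 currents.

The buffer addition is more troubling. Pipetting produces shear, nociceptors can respond mechanically, and oxaliplatin may heighten that sensitivity. The cutoff treats the spread of buffer responses as noise, although it may contain real firing. As a rough illustration, if a tenth of cells respond to buffer with a fractional fluorescence rise of 1.0 and the rest stay flat, the mean is 0.1 and the standard deviation is 0.3. The cutoff becomes 1.0, as large as a full response, and applies to every neuron in the well. A channel present in half the cells could then fall below one third. KCl would still work, antagonist wells would still look negative, and all three differentiations could agree.

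The same disturbance can release ATP, which desensitizes P2X3 for minutes. Calcium may therefore return to baseline while the receptor remains unavailable. Simply lowering the cutoff would not repair this loss, and it would risk counting mechanical responses as agonist responses.

The census should proceed with two changes. First, deliver vehicle and agonists by switching lines under gentle continuous perfusion, established in pilot wells to leave the cells quiet. Second, score each neuron against its own baseline noise and require its agonist rise to clearly exceed its own vehicle rise, so that a few mechanically sensitive cells cannot set the cutoff for all. The size of the artifact is uncertain, but undercounting is plausible enough that no channel should be dropped under the original procedure.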